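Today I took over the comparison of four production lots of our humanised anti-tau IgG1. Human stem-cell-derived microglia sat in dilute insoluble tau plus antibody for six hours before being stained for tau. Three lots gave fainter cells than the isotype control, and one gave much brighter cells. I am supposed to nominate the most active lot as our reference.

The bright lot might be the damaged one. Staining shows uptake minus degradation, and complexes that engage Fcγ receptors poorly can enter cells and pile up. I will calculate net lowering, 1 − S(lot)/S(isotype), where S is above-background tau spot area per viable cell, across doses and three preparations. The direction may differ in human cells, and faintness could reflect blocked uptake or masking. I will therefore test the faint lots with human Fcγ receptor blockade and lysosomal inhibition, treating tau-only wells likewise. If tau rebounds, I will nominate the strongest lowerer.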